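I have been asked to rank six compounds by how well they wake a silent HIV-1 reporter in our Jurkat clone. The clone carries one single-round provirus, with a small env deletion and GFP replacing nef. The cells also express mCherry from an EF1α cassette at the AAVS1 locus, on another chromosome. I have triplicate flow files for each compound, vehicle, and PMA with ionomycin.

Could the silence be built in? A constitutive cassette between the tat/rev coding exons can deplete both proteins and mimic latency. Reports differ, so with that layout I would check tat/rev RNA against the parent and favor a downstream position, sacrificing Nef. But our cassette is outside the provirus altogether, so it cannot interrupt that intron. Every well also holds the same clone, leaving no infection levels to match. I will gate live mCherry-positive cells, subtract the vehicle's GFP-positive percentage, confirm that the positive control responded, and rank the compounds.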